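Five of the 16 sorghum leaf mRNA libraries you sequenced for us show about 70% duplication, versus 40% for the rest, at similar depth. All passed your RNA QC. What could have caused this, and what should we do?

The likeliest cause is low library complexity from low effective input or extra PCR cycles, which RNA QC wouldn't catch. Residual rRNA, highly abundant leaf transcripts or optical duplicates could also contribute.

1. Send us the five sample IDs so we can compare input, prep batch, cycle number, yield and lane.
2. Check rRNA and chloroplast fractions, then run dupRadar. Duplication in weakly expressed genes indicates low complexity, while duplication confined to abundant genes is usually harmless.
3. Keep the libraries if they detect similar gene numbers and cluster with their replicates. Don't remove duplicates without UMIs.
4. If complexity is poor, we should remake them from retained or fresh RNA with more input and fewer cycles, alongside two good samples as batch controls. Resequencing those libraries would mostly add duplicates.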